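Many processes give their best output at moderate drive, and give less when pushed further. Polymer chemists meet this when joining acetoacetate-bearing chains with the linker 1,3-diaminopropane. A large excess yields a material that softens at a lower temperature, probably because linkers attached at one end curl into rings, occupying sites without bridging anything. More of the agent that starts a reaction need not mean more finished product.

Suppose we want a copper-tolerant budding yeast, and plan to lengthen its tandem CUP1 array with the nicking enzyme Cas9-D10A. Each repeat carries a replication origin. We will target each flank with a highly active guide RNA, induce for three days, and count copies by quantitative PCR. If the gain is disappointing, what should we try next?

Both inputs are at full strength, with no gentler combination for comparison. A poor yield could therefore mean overshoot, in which case pushing harder will not help. The nicks correspond to the linker, and added repeats to completed bridges. Two strong nicks can deliver less than the sum of their separate effects, or nothing, so we might wrongly blame sluggish guides. Frequent breaks at both ends may obstruct repair, though this is unproven.

The remedy differs from the chemist's, which is to balance the reactants. Here the limited evidence favours imbalance: keep one strong nick and weaken the other. Measure candidate guides singly in the actual strain, and choose a partner with a third to half of the strong guide's expansion rate. Try a weak one too, since a nearly idle guide can multiply its partner's effect. Compare the pairs in triplicate, and keep whichever adds the most copies per generation.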